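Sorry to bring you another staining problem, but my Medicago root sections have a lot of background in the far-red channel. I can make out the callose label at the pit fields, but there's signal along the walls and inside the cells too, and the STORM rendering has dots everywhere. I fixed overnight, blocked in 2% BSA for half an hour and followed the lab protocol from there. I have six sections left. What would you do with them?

I'd spend three sections on a diagnosis and a better stain, and save three. My best bet is nonspecific antibody binding, with autofluorescence next, especially if your fixative contained glutaraldehyde.

First, check the raw movie you already have. If dots appear where nothing blinks, or evenly outside the tissue, raise the detection threshold and reprocess.

Then run one section without antibodies, one with secondary only, and one with both. Block all three for 1 to 2 hours in 3% BSA plus 5% normal serum from the secondary's host. Use the primary at a quarter of your usual concentration overnight at 4°C, and the secondary at about 1 µg/mL, spun for 10 minutes to remove aggregates. Wash five times for 10 minutes in PBS with 0.05% Tween after each antibody. Image them in STORM buffer with identical settings.

If the unstained section glows, treat the next with fresh 0.1% sodium borohydride for 10 minutes before blocking. That won't remove lignin fluorescence, so stay away from xylem. If secondary alone adds background, dilute it further or try a highly cross-adsorbed one. If only the full stain is dirty, dilute the primary again, bearing in mind that some wall signal may be real callose.

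Test the fix on section four before committing the last two, and never let them dry during staining.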